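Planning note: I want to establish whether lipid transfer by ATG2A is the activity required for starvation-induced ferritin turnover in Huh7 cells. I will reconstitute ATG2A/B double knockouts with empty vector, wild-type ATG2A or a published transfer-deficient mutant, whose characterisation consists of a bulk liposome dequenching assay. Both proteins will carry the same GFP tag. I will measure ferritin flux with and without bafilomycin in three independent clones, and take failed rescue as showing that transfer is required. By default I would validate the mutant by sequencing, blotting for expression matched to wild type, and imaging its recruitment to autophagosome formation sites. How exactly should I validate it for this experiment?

Failed rescue will implicate transfer only if your mutant has lost transfer while keeping ATG2A's other activities. Sequencing and matched expression exclude the wrong construct and insufficient protein. The shared tag and wild-type rescue control for GFP, and three clones make a clonal accident unlikely.

The harder issue is what the published assay established. Dequenching is a straightforward measure of transfer for a small carrier shuttling between separate liposomes. ATG2A also tethers membranes, and its signal depends on how well it binds and bridges them. A mutant with defective tethering or a distorted rod could therefore look transfer-deficient. Those liposomes also cannot tell you whether it still engages ATG9A, which may matter particularly here, since ferritin delivery can depend on ATG9A even when parts of conventional autophagy are dispensable.

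Would your imaging close that gap? Only partly. Recruitment can be sustained by WIPI4 or ATG8-family binding at one end of the protein while contacts elsewhere are defective. Stalled precursors can even accumulate bright puncta. Showing that the mutant fails to restore LC3 or p62 flux would not help either, because losing transfer, tethering or partner binding could each produce that result.

Residual transfer is a lesser concern for your proposed inference. It could allow rescue, especially with overexpression, but would not explain a failure to rescue.

Your default validation therefore leaves a real risk of attributing a tethering or scaffolding defect to transfer. Keep it, and add two comparisons with wild type before interpreting ferritin flux. First, test co-immunoprecipitation of ATG9A and WIPI4 from your starved, reconstituted cells. Second, test the purified mutant for liposome tethering, for example by light scattering, under the conditions in which it fails to transfer lipid. If both are preserved, failed rescue is good evidence that transfer is required. If either is impaired, you need a different mutant to make that claim.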